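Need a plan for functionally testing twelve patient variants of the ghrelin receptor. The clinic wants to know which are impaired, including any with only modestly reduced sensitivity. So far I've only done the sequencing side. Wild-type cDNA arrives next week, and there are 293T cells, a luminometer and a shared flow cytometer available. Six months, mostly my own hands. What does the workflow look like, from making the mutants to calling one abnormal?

I'd compare dose responses using SRE luciferase, measuring basal signalling too, since losing constitutive activity alone can be pathogenic.

1. Make HA-tagged variants by mutagenesis or synthesis and sequence whole plasmids (months 1 and 2). Include wild type, empty vector, impaired A204E and benign variants.
2. Optimise 96-well transfections with Renilla normalisation (month 3). Try 1 to 10 ng receptor, since overexpression hides modest defects.
3. Serum-starve, then give acylated ghrelin (zero and 0.01 to 1,000 nM) for six hours. Run triplicates on four separate days, with wild type on every plate. If its EC50 stays well above low nanomolar, uneven transient expression may be responsible. Test a pool with integrated wild-type receptor and, if it's more sensitive, compare the variants that way.
4. Measure surface N-terminal HA by flow.
5. Compare basal activity, maximum and log EC50. Call abnormalities beyond predefined wild-type and benign ranges, correcting for multiple comparisons.
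6. Confirm borderline results by IP1 accumulation, and report findings as evidence towards clinical classification.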